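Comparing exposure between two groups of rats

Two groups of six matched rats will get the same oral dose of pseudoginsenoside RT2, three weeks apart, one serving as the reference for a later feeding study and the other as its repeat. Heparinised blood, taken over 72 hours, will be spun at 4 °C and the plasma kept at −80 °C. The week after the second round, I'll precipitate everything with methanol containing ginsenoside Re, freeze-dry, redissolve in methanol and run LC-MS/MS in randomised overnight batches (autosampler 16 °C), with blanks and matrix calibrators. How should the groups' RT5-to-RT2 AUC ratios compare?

Let's start with what the ratio measures. RT5 is RT2 with one sugar removed, probably largely by gut bacteria, so we are comparing conversion, absorption and clearance in two sets of matched animals given the same dose. We then need to ask what differs between the rounds.

Storage time is one difference, since the first plasma waits about four weeks and the second about one. If RT2 hydrolysed to RT5 in the freezer, we would inflate the first ratio. A little conversion could matter when the metabolite is scarce: at a true ratio of 0.1, converting 2% of the parent would raise it by about a fifth. But these glycosidic bonds generally need acid, heat or suitable enzymes to break, and three extra weeks at −80 °C should do next to nothing.

We might also wonder about methanol extracts sitting overnight at 16 °C. Any evaporation concentrates RT2, RT5 and Re together, so it cancels. Degradation or instrument drift would have to affect the two analytes differently and fall mainly on one group to mislead us. Because we prepare everything together and randomise the injections, it would mostly add scatter.

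Finally, the gut flora could drift between rounds. To separate the groups, we would need a cohort-wide change in deglycosylation that stands out against variation between rats, which could easily be tens of percent. A new diet, supplier or antibiotic exposure might do that, but three weeks under the same husbandry gives us little reason to expect it.

So we should expect similar RT5-to-RT2 AUC ratios, with the ratio between groups near one and no systematic direction to any difference. We can calculate each rat's ratio over the same time window and compare the geometric means. The spread we see will show how large an effect the later feeding study needs to produce to be convincing.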